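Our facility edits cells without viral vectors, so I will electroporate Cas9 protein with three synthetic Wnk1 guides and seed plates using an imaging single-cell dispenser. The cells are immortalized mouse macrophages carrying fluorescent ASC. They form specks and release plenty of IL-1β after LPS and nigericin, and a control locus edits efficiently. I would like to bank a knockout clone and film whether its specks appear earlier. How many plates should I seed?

Use inducible deletion instead of seeding those plates. Your IL-1β response shows that the NLRP3 pathway works. Removing WNK1 increases the ion loss that activates it, so nulls will probably undergo pyroptosis before forming colonies. Electroporation and gentle dispensing do not change what happens during outgrowth. An inflammasome-deficient parent would permit cloning, but you want to film the intact response.

1. Immortalize macrophages from homozygous floxed Wnk1 mice carrying CreERT2.
2. Introduce your ASC reporter, then expand and bank the cells while Wnk1 is still present.
3. For each experiment, give 4-hydroxytamoxifen for 48 hours, at a dose shown by immunoblot to remove WNK1.
4. Prime and film the population promptly, with no cloning step. Include identically treated CreERT2 cells with unfloxed Wnk1, and add propidium iodide or a spectrally compatible equivalent to follow death.

Primary macrophages from homozygous floxed LysM-Cre mice, stained for ASC, are another option. The evidence for loss during cloning is thin and indirect. You can check it by keeping some induced cells in culture and tracking whether the deleted allele declines.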